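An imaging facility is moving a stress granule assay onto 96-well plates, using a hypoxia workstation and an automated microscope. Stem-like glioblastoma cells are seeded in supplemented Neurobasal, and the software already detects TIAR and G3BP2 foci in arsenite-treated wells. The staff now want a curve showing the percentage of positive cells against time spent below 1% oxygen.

Rinse the wells and replace the Neurobasal with serum-free, high-glucose DMEM containing glutamine and no sodium pyruvate, about an hour before the plates enter the workstation.

The reason follows from what each point measures. Its value is 100 times the number of cells with double-positive cytoplasmic foci, divided by the number scored. To enter the numerator, a cell must form granules, retain them until fixation and have them detected. Arsenite verifies detection. Fixing inside the workstation secures retention, since air dissolves granules in 15–30 minutes. Formation, however, depends on the medium, and Neurobasal's roughly 0.23 mM pyruvate can prevent it. Imaging more wells would then only define a flat curve more precisely. Without pyruvate, one or two hours can be enough for most cells to respond.

Halve the well volumes before entry and fix separate plates at intervals across two hours, alongside normoxic partners. As the effect is not widely established, reserve wells for growth medium and for the DMEM with 1 mM pyruvate added, which distinguishes pyruvate from the loss of supplements.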